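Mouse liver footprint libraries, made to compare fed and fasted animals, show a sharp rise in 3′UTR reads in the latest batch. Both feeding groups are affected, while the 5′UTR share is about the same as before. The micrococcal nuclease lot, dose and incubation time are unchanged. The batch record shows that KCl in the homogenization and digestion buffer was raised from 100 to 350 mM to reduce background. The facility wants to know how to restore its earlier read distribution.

**Likely cause.** The new buffer changed the digestion. Footprints in 3′UTRs withstand high salt but are more easily digested away than coding footprints. Extra salt therefore tends to preserve them, perhaps by slowing the nuclease, and fails as a cleanup step.

**Check.** This behavior is known mainly from one laboratory's human and fly work, and other reports are mixed, so verify it in liver.

1. Split one homogenate between 100 and 350 mM KCl, and run a nuclease dose series in each.
2. Calculate 3′UTR reads divided by all mRNA reads.
3. Identify equally digested samples by their sucrose gradients, footprint lengths and 18S rRNA read share. If their 3′UTR shares agree across buffers, altered enzyme activity is the likely explanation.

**Remedy.** Return to 100 mM KCl. If the share remains too high, digest more heavily, trying up to sixfold more enzyme for 2.5 hours while checking that monosomes survive. Process fed and fasted animals under identical conditions, and do not interpret the difference between batches as biology.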